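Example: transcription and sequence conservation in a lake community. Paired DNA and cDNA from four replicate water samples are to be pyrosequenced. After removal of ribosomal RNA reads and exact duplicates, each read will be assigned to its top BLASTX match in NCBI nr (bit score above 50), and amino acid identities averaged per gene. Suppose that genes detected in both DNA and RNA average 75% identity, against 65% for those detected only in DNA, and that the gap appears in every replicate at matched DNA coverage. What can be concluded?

I first want to know what separates these two gene sets besides transcription. Abundant genes are more easily detected in both libraries, but the gap survives matching for DNA coverage, so abundance is a poor explanation. Copying errors in cDNA should cost only a fraction of a point, and would lower the identity of the expressed set.

The reference is the more serious question. A top hit measures distance to the nearest sequenced relative, and lake organisms are unevenly represented in nr. That unevenness largely cancels when both sets come from the same organisms, but not if transcripts come disproportionately from well-sequenced lineages. Replicates would share that bias.

How much would it take? If well-represented lineages scored roughly 20 points higher, their share would have to differ by about 50 percentage points between the sets to produce the whole gap. That is a large shift for genes from the same water at matched coverage. A smaller contribution is plausible. Meanwhile, the genes most readily detected as RNA include those for ribosomal proteins, chaperones and core metabolism, which are strongly conserved and should score higher against any broad database.

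I would conclude that detectably transcribed genes in this community are more conserved, by about ten percentage points of identity to their best nr matches. The direction probably holds, while the exact size depends on the database, and comparing within taxa would refine it. This is an association that doesn't show transcription causes conservation, and genes seen only in DNA may simply be expressed below detection.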